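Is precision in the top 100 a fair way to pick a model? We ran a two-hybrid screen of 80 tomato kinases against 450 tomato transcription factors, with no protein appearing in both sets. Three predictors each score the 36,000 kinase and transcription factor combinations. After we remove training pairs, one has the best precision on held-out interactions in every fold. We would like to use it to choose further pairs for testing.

Yes. Such rankings can mislead when the candidates include proteins paired with themselves. Self-interactions are far more common per pair, so a model can lead by picking homodimers while finding few partners, and you then have to score the two types separately.

Your two sets share no protein, so self-pairs cannot occur and there is nothing to mask. Every hit already joins two different proteins. Compare held-out hits divided by 100 as you have done, take the consistent winner, and test its predictions alongside your usual positive and random reference pairs.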